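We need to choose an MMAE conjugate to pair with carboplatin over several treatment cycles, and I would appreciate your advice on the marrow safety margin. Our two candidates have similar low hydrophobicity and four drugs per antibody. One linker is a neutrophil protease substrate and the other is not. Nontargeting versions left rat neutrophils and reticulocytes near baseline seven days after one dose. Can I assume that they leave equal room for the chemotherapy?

Marrow injury linked to protease cleavage appears to be cumulative, while the first week's injury mostly follows hydrophobicity. Your candidates could thus match at one week yet leave very different reserves for carboplatin later. Settle that before setting combination doses.

First, test the nontargeting versions alone against vehicle, with about six rats in each group. Administer 10 mg/kg by vein on days 1, 8, 15 and 22, and verify similar antibody exposure. Complete the course even if the early blood work is reassuring, reducing the dose if both cause severe depletion.

Next, measure neutrophils and reticulocytes ahead of dosing on days 8 and 22, then on day 28. Examine the myeloid and erythroid compartments of femur and sternum on day 29. Let the late results determine your choice. If only the cleavable candidate falls away and the sections confirm it, take the resistant one forward.

Finally, assess the combination directly. The distinction between early and delayed injury rests on slim evidence, and this comparison covers neither target-mediated toxicity nor the added effect of carboplatin.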